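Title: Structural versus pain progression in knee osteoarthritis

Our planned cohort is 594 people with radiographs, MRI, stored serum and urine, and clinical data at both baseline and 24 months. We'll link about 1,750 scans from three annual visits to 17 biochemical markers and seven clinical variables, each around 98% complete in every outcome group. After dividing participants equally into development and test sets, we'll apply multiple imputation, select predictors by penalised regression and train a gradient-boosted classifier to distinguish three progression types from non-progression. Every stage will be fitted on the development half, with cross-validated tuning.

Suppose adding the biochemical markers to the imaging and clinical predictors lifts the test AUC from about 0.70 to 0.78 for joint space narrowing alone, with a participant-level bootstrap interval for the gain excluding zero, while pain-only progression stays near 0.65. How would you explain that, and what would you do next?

It helps to follow a marker molecule from the joint. A collagen fragment is cleaved from cartilage or bone, enters the blood, perhaps passes into urine, and then waits in a collection tube and a freezer. Along the way it mixes with fragments from other joints and may degrade. Such fragments generally keep well frozen, and handling would have to differ systematically by outcome to manufacture your gain. Unless assay batches follow outcome groups, this mostly weakens the signal.

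Occasionally the molecule is never measured and its value is imputed. With about 2% missing in every group and imputation fitted on the development half, those few estimates would need implausible influence to add 0.08 to the test AUC. I would dismiss that explanation, with test outcomes kept out of the imputation as usual.

The time of release matters for the wording of your claim. A fragment collected at 24 months reports turnover during or after the narrowing, so a model using follow-up data classifies progression rather than forecasting it. That leaves the comparison valid, since both models are assessed on the same held-out people.

I would take the gain as real. The likeliest explanation is that the markers report the rate of matrix turnover, adding information to the accumulated structure seen on imaging. Joint space narrowing is closely tied to that turnover, while pain also depends on sensitisation, fluctuating synovitis, mood, activity and analgesics, which the panel captures poorly. The result does not establish that the markers are causal or come from the studied knee.

Next, I would refit with baseline data alone to see how much of the gain is prognostic, remove cartilage, bone and inflammatory markers in groups to find a smaller panel, and compare the structural and pain gains directly. Then lock the model and test its discrimination and calibration in an independent cohort. For pain, add repeated symptom scores and measures of synovitis and sensitisation.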